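Sorting abdominal immune cells into macrophages and dendritic cells sounds like a job for one stain, CD115. But I read that apparent dendritic cells in the resting mouse abdomen carry it too, inflating the macrophage count until a second protein, RELMα, splits the mixture. My general note is that a marker's reputation covers only the cells somebody examined.

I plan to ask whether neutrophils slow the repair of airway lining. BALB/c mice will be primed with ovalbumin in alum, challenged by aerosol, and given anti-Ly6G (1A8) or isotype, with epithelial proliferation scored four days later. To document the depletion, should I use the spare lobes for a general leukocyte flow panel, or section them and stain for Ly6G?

I too am letting one molecule define a cell type, and any other cell bearing it gets booked under the wrong name. Ly6G is my CD115, and the eosinophils drawn in by this allergic priming are my dendritic cells. Since I am removing cells, though, relabelling afterwards cannot rescue me, and I could blame neutrophils for what eosinophils do.

Many eosinophils in such lungs can express Ly6G and fall with 1A8, probably by direct depletion. Ly6G sections would hide that, so I choose flow. I'll identify both populations without Ly6G, which injected antibody masks, taking eosinophils as CD11b-positive, Siglec-F-positive and CD11c-low, and compare absolute counts. If eosinophils fall, I'll add anti-CCR3 with its own isotype before attributing any change in repair to neutrophils.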